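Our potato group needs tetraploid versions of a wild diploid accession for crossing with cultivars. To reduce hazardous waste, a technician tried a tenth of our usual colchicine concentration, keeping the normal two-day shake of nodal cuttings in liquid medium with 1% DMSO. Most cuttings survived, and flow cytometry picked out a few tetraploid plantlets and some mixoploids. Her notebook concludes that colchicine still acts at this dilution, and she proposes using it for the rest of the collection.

A count of polyploids after treatment includes both those the drug made and those that would have appeared anyway. The second group is not necessarily empty, since diploid nodes shaken in liquid with solvent can send out tetraploid or mixoploid shoots without any antimitotic. This hardly matters when yields are high, but it could explain all of a yield of a few percent. Little is known about how the rate varies among species, so we have to measure it in our potatoes.

My review asked her to change the entry to say that polyploids were found and that the role of dilute colchicine is undetermined. I then set out how to test the proposal.

First, she should sample the untreated stock cultures to see whether they already contain mixoploids. For each accession tested, she should then set up the dilute dose, an intermediate dose, the usual dose and DMSO alone on the same day. All must share the solvent concentration, shaker time and subculture schedule.

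The DMSO group needs as many cuttings as any other. An entirely diploid set of n plantlets leaves a 95% upper limit of about 3/n, so it takes around 60 to exclude a background of 5%.

Most importantly, that group must receive the same cytometry as the rest. She should take one shoot from each surviving cutting and score tetraploids, mixoploids and octoploids as distinct classes.

Next, she should compute tetraploid yield over both starting cuttings and survivors, and subtract the DMSO value from each dose's value. Each difference needs a confidence interval, with Fisher's exact test where counts are small. Losses should be compared in the same manner.

Finally, she should look for yield increasing with concentration. That would support a colchicine effect, but the dilute dose earns credit only if it beats DMSO alone. Her existing tetraploids, if stable, can be crossed either way.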